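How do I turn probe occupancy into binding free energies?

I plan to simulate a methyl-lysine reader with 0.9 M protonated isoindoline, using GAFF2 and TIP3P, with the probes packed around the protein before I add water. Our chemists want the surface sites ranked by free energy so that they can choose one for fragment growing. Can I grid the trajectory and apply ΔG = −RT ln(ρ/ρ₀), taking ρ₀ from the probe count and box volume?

That reference density requires even mixing, and protonated isoindoline layered around a protein at about 1 M mixes unevenly in this model, despite its charge. First simulate randomly dispersed probes and counterions without protein for about 20 ns, then inspect cluster sizes. If they stay mixed, start your protein runs dispersed. If clusters persist, try an uncharged ring-centre dummy atom that repels only other dummies (Rmin = 12 Å, ε = 0.0001 kcal/mol), comparing otherwise identical runs. Calculate free energies once the bulk is even with the protein present.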